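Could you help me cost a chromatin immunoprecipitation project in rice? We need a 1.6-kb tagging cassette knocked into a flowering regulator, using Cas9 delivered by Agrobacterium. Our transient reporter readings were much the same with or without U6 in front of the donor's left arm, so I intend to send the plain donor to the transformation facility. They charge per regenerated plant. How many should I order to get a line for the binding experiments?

Hold the order until you have tried one more donor, because the plain one could consume your budget without producing a line. U6 can do nothing on the left yet improve knock-in about fourfold from the right.

Place U6 beyond the right arm, antisense to the cassette, with releasing guide sites around the whole module. There is no need to change promoter class yet, as opening the duplex may not require transcription of the full cassette.

Compare all three designs using the same nuclease, guides and intron-containing, in-frame reporter. Normalise two-day readings to the plain donor in at least three independent runs. The right-end advantage has little evidence across loci, so submit whichever wins. If the deadline prevents screening, submit the right-end design.

Then order ln(0.05)/ln(1−p) plants for 95% odds of a line at frequency p. Budget for about 100, assuming 3%. Adding vCas9 and piggyBac tethering may bring you near 9%, which needs 32. Include the cost of sequencing both junctions from outside the arms and checking insert integrity and inheritance.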